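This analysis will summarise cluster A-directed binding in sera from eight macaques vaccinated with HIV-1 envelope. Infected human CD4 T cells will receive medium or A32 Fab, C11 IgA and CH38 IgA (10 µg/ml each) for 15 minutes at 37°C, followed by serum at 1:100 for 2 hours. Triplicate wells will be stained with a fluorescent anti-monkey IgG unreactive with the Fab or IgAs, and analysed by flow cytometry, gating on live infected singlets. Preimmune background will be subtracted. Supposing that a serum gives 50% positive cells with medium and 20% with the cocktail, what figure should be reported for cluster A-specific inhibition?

The first thing I would check is whether the blockers can hold their sites for two hours. At 10 µg/ml, the Fab is about 200 nM and each IgA roughly 30 to 60 nM, depending on its form. Serum at 1:100 supplies roughly 100 µg/ml of total IgG, but perhaps only 0.1 to 2 µg/ml against cluster A, or about 1 to 13 nM. With typical association rates of around 100,000 per molar per second, the blockers should occupy accessible sites within a few minutes. As written, they remain present with the serum, so any Fab that dissociates will usually be replaced. Cellular envelope is far too scarce to deplete them. An exceptionally strong serum could compete somewhat, which would make the inhibition conservative.

Could the cocktail instead suppress binding regardless of epitope? It would have to remove much of the signal to explain your result. Yet 30 µg/ml is little added protein, less than the serum's own IgG, and these T cells have essentially no Fc receptors for it to block. Your secondary does not see the blockers, and the live gate excludes sticky dead cells. Some hindrance of neighbouring envelope epitopes is possible, as in any competition assay, but general suppression is unlikely to be appreciable. An irrelevant Fab and IgA mixture would confirm that.

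The remaining limit is that positivity depends on a threshold, so the fraction of cells lost from the gate need not equal the fraction of antibody displaced. That affects the wording of the result.

Taking 50% and 20% as background-subtracted values, report 60% cluster A-specific inhibition, calculated as 100 × (50 − 20)/50. Define it as the relative reduction in IgG-positive infected cells at 1:100 serum, without implying that 60% of the serum's envelope antibodies target cluster A.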